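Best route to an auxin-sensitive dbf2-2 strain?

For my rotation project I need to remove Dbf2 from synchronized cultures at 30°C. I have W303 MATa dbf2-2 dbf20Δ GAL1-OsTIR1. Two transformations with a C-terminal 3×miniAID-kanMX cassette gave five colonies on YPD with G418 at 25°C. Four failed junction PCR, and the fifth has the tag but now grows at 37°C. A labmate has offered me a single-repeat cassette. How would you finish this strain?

Put CDC14-TAB6-1 into the parent before you transform again. Dbf2-2 is already weakened and has no Dbf20 to cover for it, so the tag is lethal without galactose or auxin. The single repeat is lethal too. Your fifth colony may have lost the temperature-sensitive mutations or gained a suppressor.

Dbf2 promotes Cdc14 release from the nucleolus. The dominant TAB6-1 allele loosens that anchoring enough to rescue the tagged strain, yet induced degradation still stops proliferation.

1. Cross in or integrate CDC14-TAB6-1, and confirm it by sequencing.
2. Add 3×miniAID-kanMX, select on YPD with G418 at 25°C, and check that the dbf2-2 mutations remain.
3. Spot clones and their untagged parent at 30°C on YPD and on 2% raffinose, 1% galactose medium with and without 0.1–0.25 mM indoleacetic acid. Tagged clones should fail only on galactose plus auxin.
4. Freeze independent clones, and choose your harvest time from a western blot time course.

Keep the bypass in all controls. Depleted cells can still rebud, so monitor budding, DNA content and lysis.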